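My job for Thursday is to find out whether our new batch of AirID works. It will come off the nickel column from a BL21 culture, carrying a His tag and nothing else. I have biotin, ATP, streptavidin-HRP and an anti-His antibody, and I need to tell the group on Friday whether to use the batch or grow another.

Streptavidin lights up whichever protein has received biotin, which need not be the protein doing the work. Bacterially made AirID without a bait stays blank even when active. An enzyme-only lane would therefore give me nothing to decide on.

I need a recipient. Maltose-binding protein with an AviTag should resolve from the enzyme, provided I get a stock that has not already been biotinylated. I'll use it at 1 µM with 2 µM AirID, 25 µM biotin, 1 µM ATP and 5.5 mM magnesium chloride, for half an hour at 37 °C. That is very little ATP, better suited to radioactive detection, so a weak blot means I try more before blaming the batch.

One tube gets no enzyme, and if it lights up I sort that out first. Anti-His will confirm that I loaded AirID.

Even wild-type BirA would pass this, so on Friday I can claim only catalysis. If the recipient gains biotin, I keep the batch and schedule a bait fusion with a known partner.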